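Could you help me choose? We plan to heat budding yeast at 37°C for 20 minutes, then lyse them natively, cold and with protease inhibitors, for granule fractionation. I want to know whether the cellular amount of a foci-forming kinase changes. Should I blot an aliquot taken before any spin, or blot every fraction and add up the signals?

Degradation in the tube is the usual fear, but your cold lysis and inhibitors address that.

What catches my eye is a possibly weak assembly being diluted into buffer, where partners can drift apart unnoticed. Two proteins held by opposite charges can separate on a gel filtration column and seem never to have bound. Similarly, your kinase may leave its mild-heat foci even while Pab1 pellets. To measure recruitment, you would want a crosslinked comparison.

But that error only matters when the answer depends on location. You are asking about amount, and a released molecule is still in the lysate.

Take the first option, which avoids accumulating errors across fractions, and leave the cells unfixed. Mix the lysate well, heat an aliquot in SDS sample buffer, and compare heated with unstressed cultures, normalising to total protein within the blot's linear range.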